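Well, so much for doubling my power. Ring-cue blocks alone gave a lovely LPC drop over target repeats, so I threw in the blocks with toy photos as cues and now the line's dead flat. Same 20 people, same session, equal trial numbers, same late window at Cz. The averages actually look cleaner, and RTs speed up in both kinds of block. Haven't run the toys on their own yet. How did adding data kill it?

My best bet is that voltage rises over repeats in the toy blocks and cancels the ring effect. Object photos can evoke a frontocentral negative slow wave in the LPC window, and as it shrinks with repetition, Cz becomes more positive. With equal trial numbers, your pooled mean amplitude is the average of the two, so no effect for toys would only halve the drop. A flat line implies a roughly equal, opposite slope. The averages look cleaner because you doubled the trials, and RTs can improve whichever way the voltage goes.

Plot the toys alone at Fz, Cz and Pz, with scalp maps, first collapsed and then for each repetition, to separate these possibilities:

1. The cues evoke different components. A sustained frontocentral negativity suggests the slow wave, though that label is tentative. Keep the cue types separate and score signed mean voltage at Cz from 475 to 700 ms. A rise then means a smaller negativity, so don't read it as a growing LPC or more effort. A growing parietal positivity around 500 to 800 ms would instead suggest an old/new recognition effect.

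2. An earlier component is leaking into your window. Meaningful pictures evoke an anterior N2 (200 to 250 ms) and N400 (350 to 450 ms), usually most negative on first presentation, so score them separately. If the late effect shares the N400's repetition pattern and map, it may be lingering familiarity.

3. Something went wrong in the merge. Check that the rings still show their drop in the new pipeline, then trace a few toy runs from the behavioural log to the EEG bins. Reversed repetition labels could cancel the effect, whereas scrambled ones would only dilute it. If you measured peaks, switch to mean amplitude, since peaks change with noise level.

Then run a cue type by repetition ANOVA (Greenhouse-Geisser corrected) with a first versus later contrast, and plot each person's two differences. The interaction is the test you want, though it's exploratory here. If your cues were lateralised, try the CDA at PO7/PO8 as a more specific index of working memory. It should shrink for both cue types.

For more power on the original drop, add ring trials or participants. Keep the toys, though, because a replicable reversal could be the more interesting result.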